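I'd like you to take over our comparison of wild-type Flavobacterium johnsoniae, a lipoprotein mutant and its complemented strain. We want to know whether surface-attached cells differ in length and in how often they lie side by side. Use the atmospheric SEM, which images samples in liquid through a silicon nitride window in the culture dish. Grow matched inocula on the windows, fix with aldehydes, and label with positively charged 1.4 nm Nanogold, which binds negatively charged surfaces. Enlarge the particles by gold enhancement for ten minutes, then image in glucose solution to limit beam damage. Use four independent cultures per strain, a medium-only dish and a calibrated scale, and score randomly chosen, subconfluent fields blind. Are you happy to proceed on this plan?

My first thought is that we will be seeing gold, so a mutant with altered surface charge could look different without changing shape. Could that pass for a length difference? These cells are, as I know them, rods several micrometres long, and enhancement should add something on the scale of tens of nanometres. Their surfaces also carry many negative groups besides one lipoprotein. Fainter labelling is possible, but we are measuring outlines, and it seems unlikely to remove whole cell ends. I wouldn't add a second stain for that.

Could preparation push cells together? Drying certainly can, but these stay in liquid. Gold precipitate is unlikely to resemble regular rods, and the medium-only dish shows us that background. Blind scoring of random fields deals with our own preferences, while complementation tests whether an unrelated mutation is responsible.

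Now suppose the mutant has exactly the normal tendency to line up, but simply attaches less well. That is plausible, since adhesion and gliding in this organism both depend on machinery that includes lipoproteins. Fewer cells on the window would mean fewer chance neighbours, so we would score fewer side-by-side cells. Complementation would restore attachment and appear to rescue alignment too. Matched inocula only equalise what goes into the dish, and subconfluent fields can still differ severalfold in coverage. Shorter cells could likewise change how often contacts happen by chance. Nothing in the raw frequency separates those explanations from a real change in association.

The images themselves can, though. For each field, we can computationally place the same number of rods, with their measured dimensions, at random positions and angles without overlap. Applying the same distance and angle rule to real and shuffled fields tells us how much side-by-side contact exceeds chance.

So yes, I'm happy to proceed, and fairly confident in the bench protocol as written. I'll compare lengths as planned and report side-by-side frequency against each field's chance expectation, treating the four cultures per strain as the replicates.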